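A protein chemist would expect an antibody that grips one end of a molecule to be indifferent to the other end. But purify HIV envelope trimers that way, and even distant sites can look more fully coated with sugars than in the total secreted trimer. Possibly the molecules lacking sugars fold poorly and escape capture.

A soil chemist expects rinsing to remove only salt. But wash the heavy mineral fraction after separating it in a dense salt solution, and organic carbon leaves too, in amounts that vary between soils. Both chemists end up measuring what their preparation retained, and attributing it to what they started with.

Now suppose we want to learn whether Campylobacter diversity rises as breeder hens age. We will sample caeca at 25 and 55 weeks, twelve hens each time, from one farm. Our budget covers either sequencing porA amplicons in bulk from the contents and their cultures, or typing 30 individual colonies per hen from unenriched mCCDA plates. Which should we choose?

Notice that the second route admits only things that can be lifted out singly, and anything less easily lifted will be underrepresented. The loop is our antibody, and the plate we throw away holds our washings. Perhaps some types spread instead of forming neat colonies, though nobody has established that. Diversity will read low, and a real rise could vanish. Our soil chemist can just skip the rinse, but we can't pick a smear apart, so we need another readout.

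Choose bulk sequencing. Thirty identical picks don't demonstrate dominance, and they don't cap other types in the caecum or the culture, because equally abundant types often sit unpicked on the same agar. Freeze part of each mixed sample, plate another part, and sweep off everything that grows. Sequence both deeply, confirm that the rarefaction curves level off, and subsample to equal depth. Then judge culturability from the sweeps, and compare the ages using the direct reads.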